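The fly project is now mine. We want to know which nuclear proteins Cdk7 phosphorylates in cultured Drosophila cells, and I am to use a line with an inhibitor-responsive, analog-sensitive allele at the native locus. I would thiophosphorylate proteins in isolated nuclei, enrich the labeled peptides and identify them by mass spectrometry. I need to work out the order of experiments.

The usual move is to trust the line because inhibition works, but that doesn't tell me whether it labels well enough. CDK12 in HCT116 nuclei fails in just this way, and extra analog-sensitive kinase uncovers its known substrate along with roughly four times as many candidates. I can't assume either result carries over to flies.

I'll give analog to matched amounts of edited and wild-type nuclei, alkylate, and blot for thiophosphate ester. A thiophosphorylated protein goes alongside, and if it is blank I fix the assay. Strong labeling over wild type earns a pilot run, and if that finds known substrates I keep the line unchanged.

If the signal is marginal, or known substrates with detectable peptides are absent, I'll try expressing additional tagged analog-sensitive Cdk7 in the line. I'd verify the increase by immunoblot and cyclin H binding by purification and mass spectrometry. New hits might be off-target, so I'd check them by inhibitor phosphoproteomics at native expression, then test my favorites with purified kinase. The blot goes first.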